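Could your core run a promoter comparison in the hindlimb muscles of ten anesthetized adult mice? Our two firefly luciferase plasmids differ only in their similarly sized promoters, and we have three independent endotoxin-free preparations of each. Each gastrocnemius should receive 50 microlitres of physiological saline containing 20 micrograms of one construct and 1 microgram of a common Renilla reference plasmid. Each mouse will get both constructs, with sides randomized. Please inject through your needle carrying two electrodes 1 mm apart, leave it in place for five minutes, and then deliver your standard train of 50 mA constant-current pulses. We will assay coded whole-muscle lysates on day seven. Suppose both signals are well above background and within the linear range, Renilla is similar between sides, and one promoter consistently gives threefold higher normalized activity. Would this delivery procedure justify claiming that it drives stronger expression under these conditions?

The largest source of noise here is how much DNA gets into the fibres, which can vary severalfold between injections. With electrodes only 1 mm apart, the field falls off steeply, so we will probably transfect a small part of the region that 50 microlitres reaches. Lysing the whole muscle dilutes that patch, but it also means we cannot miss it, and the Renilla plasmid will have entered the same patch from the same mixture.

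The saline has a bearing on this too. It conducts better than muscle, and at a fixed 50 mA, higher conductivity around the electrodes means a weaker field. Five minutes of waiting lets some fluid disperse, though uptake could still be lower than with a less conductive solution. Could that favour one promoter? Both plasmids are about the same size and get the same fluid, wait and pulses, so I see no reason it would. Poor delivery would matter if it pushed readings toward background, and yours are well clear of that.

I would be more concerned if the reference responded to its partner. A strong promoter can compete for transcription factors and depress Renilla, exaggerating the ratio. But your Renilla is similar between sides, so the threefold difference comes from firefly. An unusually good or contaminated batch of DNA is also an unlikely cause when the result holds across three endotoxin-free preparations of each. Pairing within mice and randomizing sides take care of differences between animals and any handedness in our injections.

The needle and pulses will cause some local injury, and promoters can respond differently to inflammation and repair. At day seven, that is part of what electroporated muscle is like. The ranking might differ months later or in another tissue, but your claim does not reach that far.

So yes, I would be confident in saying that this promoter drives about threefold stronger expression under these conditions. We can run the ten mice as you have specified.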